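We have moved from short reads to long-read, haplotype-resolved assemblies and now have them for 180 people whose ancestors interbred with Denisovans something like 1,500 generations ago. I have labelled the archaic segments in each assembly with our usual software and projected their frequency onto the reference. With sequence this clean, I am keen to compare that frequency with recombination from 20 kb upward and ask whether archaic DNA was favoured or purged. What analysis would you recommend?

A quick correlation could tell you that Denisovan DNA was favoured when it was merely easier to see in some places. Low recombination preserves long segments, which callers recognize more readily, and this pulls against the positive correlation expected from purging. At fine scales, the software and posterior cutoff can decide the sign.

Assemblies improve phasing, but a short segment still carries few diagnostic variants and may go unlabelled in everyone. Plan for poor agreement among callers from tens through hundreds of kilobases, with solid agreement only past several megabases.

Spend most of your effort on alternative maps. Run several callers on the same assemblies and, wherever they provide posteriors, calculate frequency from the mean probability as well as from lenient and strict calls.

Next, resample every map and the recombination rates onto a uniform grid by interpolation. Cap implausible rates, and space the grid in centimorgans if you will ask when selection acted. Decompose each chromosome with the maximal overlap Haar wavelet transform, since simply trying different window sizes leaves the scales entangled. Average the squared coefficients to obtain each scale's variance. Pool the chromosomes that span that scale using length weights, and get intervals from a leave-one-chromosome-out jackknife.

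Now correlate coefficients between each pair of ancestry maps. My megabase figure comes from limited evidence without known true ancestry, so let this comparison show whether your assemblies do better.

Only afterwards should you calculate ρ, the coefficient correlation with recombination. If a scale holds fractions p and q of the ancestry and recombination variances, it adds ρ√(pq) to the genome-wide correlation. Differences among chromosomes and the remaining scaling term make up the balance.

Accept a selection signal only if it is stable across programs and cutoffs and survives accounting for gene density. There, ρ² is a rough floor on the proportion of variance that selection explains. Flag negative fine-scale estimates as probable artifacts, even unanimous ones, while acknowledging that a real change in selection could look the same.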